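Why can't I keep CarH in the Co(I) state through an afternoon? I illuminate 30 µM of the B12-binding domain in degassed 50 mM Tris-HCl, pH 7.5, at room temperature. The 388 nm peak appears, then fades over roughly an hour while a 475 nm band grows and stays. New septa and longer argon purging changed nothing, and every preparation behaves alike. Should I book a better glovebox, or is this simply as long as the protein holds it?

**Best answer:** Change the buffer before you accept either explanation. CarH-bound Co(I) becomes Co(II) faster in Tris than in phosphate, even anaerobically. All your preparations share that buffer, so their agreement cannot tell you what the protein could sustain without it.

Your product also argues against a substantial leak. Oxygenated buffer takes CarH Co(I) to Co(III) in about a millisecond, without Co(II) building up. Air oxidises Co(II) too, over seconds to minutes, giving a superoxo EPR signal and then absorbance at 352–359 nm. Your Co(II) band persists, although that cannot rule out traces of oxygen.

Here is what I would do.

1. Move the protein into 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, which is a sensible starting recipe. Use thorough desalting or dialysis, because diluting your stock tenfold would leave 5 mM Tris.
2. Keep a portion in Tris and measure both in one session. Give them the same pH, ionic strength, temperature, degassing and light dose.
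3. Record the fall at 388 nm and the rise at 475 nm. Where the traces are exponential, fit A(t) = A∞ + ΔA·exp(−kt). The half-life is ln(2)/k.
4. If the half-lives differ, titrate Tris into phosphate samples at constant pH. Faster decay with more Tris points to that component.
5. Freeze aliquots along the way for EPR. Since Co(I) gives no signal, you should see Co(II) appear as the 388 nm peak disappears.
6. Quote each half-life with the buffer, its concentration, the pH and the temperature. Even the phosphate figure is only a lower bound for the protein.

I cannot promise you a whole afternoon. The evidence covers just two buffers, and it is unsettled whether Tris reacts directly, carries an impurity or alters the protein. Your paired run will show how much time you gain. Keep excluding air, since phosphate offers no protection against it.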